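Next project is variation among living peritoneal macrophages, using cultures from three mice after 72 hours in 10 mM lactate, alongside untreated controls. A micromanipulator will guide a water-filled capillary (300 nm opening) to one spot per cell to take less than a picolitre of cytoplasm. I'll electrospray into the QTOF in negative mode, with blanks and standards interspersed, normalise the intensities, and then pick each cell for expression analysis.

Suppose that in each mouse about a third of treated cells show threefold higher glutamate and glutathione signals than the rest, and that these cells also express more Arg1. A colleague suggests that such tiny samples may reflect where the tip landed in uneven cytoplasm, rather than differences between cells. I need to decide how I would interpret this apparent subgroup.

Your signal reflects how much of each metabolite enters the capillary and how well it ionises, so tip position is a fair thing to consider. However, glutamate and glutathione are small, soluble and abundant. They diffuse across a macrophage in roughly a second or less, so a sustained threefold cytosolic gradient is implausible. The tip could catch a vacuole or an organelle-rich patch, but that would have to dilute two thirds of your samples about threefold, and preferentially those from cells with little Arg1.

That link matters because expression is measured afterwards from the picked cell, and it should not depend on where the tip landed. If the cells were metabolically alike, placement would give scatter unrelated to Arg1, rather than the same association in three mice.

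Sample volume or ion suppression from carried-over medium could also move both signals together. To explain your result, either would have to survive normalisation and track Arg1, perhaps through cell size or shape. That is possible but less likely, and your existing spectra can check it: a sampling effect should shift many unrelated ions too, or follow total signal, medium ions or run order.

I would interpret this as a real subgroup of treated macrophages with higher relative glutamate and glutathione and higher Arg1 expression. Tip placement probably adds noise without creating the pattern. Compare its frequency with the untreated cultures before calling it lactate-induced, and leave open whether it is a transient state or a stable population, and whether Arg1 has any causal role.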